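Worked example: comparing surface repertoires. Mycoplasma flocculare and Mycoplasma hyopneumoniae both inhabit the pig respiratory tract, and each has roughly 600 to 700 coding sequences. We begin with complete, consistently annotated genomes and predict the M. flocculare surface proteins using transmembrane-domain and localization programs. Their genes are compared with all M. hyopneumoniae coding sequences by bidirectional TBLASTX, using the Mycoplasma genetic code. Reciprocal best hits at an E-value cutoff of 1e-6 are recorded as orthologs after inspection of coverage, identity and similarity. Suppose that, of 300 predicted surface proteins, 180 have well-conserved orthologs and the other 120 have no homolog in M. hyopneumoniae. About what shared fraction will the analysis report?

Let's put 180 over 300 on the board, then see whether the search could move the numerator much.

First we ask whether the cutoff lets unrelated genes in. An E-value of 1e-6 means about one chance hit that good per million searches, with database size and the translated frames already accounted for. With 300 queries, we expect roughly 0.0003 chance hits. Moving the answer by five percentage points takes 15 false orthologs, about 50,000 times as many. These genomes are AT-rich, and repeats or hydrophobic stretches can make the nominal statistics optimistic. But such a match must also be best in both directions and survive inspection of coverage, identity and similarity. Short, biased alignments are unlikely to manage that in any number.

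Next we ask whether real partners could be lost. A conserved protein of roughly 300 residues should score hundreds of bits, while the cutoff in a database this small needs only around 40 to 50. We could tighten it by many orders of magnitude and retain those pairs. The Mycoplasma code reads TGA as tryptophan, so false stops will not fragment the alignments, and searching all M. hyopneumoniae coding sequences means that a partner need not have been predicted as a surface protein. Recent duplicates could compete for one best hit and cost us a few pairs, but we would need about 15 such losses to shift five points, and the stated well-conserved orthologs give us no reason to expect that.

We should therefore recover about 180 orthologs and leave about 120 proteins unmatched, so the analysis will report a shared fraction of about 60%. That is the fraction of the predicted M. flocculare surface repertoire with an ortholog in M. hyopneumoniae, and it should change little across reasonable cutoffs.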